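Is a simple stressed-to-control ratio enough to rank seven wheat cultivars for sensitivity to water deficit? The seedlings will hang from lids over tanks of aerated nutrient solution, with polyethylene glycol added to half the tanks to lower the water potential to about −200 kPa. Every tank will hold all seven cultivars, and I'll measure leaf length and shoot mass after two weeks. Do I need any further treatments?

The ratio is enough, and your two treatments will do.

Extra controls become relevant when the deficit comes from letting soil dry. Potted loamy sand can roughly triple in penetration resistance with moderate drying, and wheat is stunted by that sort of resistance even when it lacks neither water nor nitrate. A small plant in such a pot could be responding to hardness, water deficit or both.

Your roots will hang in aerated solution. Lowering its water potential puts no hardening soil in their way, so there is no call for penetrometer readings or a hard-soil control.

Use the same nutrient recipe throughout, keep the air running, and check the water potential as the solution is used up. Sharing tanks already exposes all cultivars to the same deficit on the same schedule. Pair each stressed tank with a control tank, and use those pairs as your replicates.

For each cultivar and trait, divide the stressed mean by the control mean within each pair, average the ratios, and rank the lowest as most sensitive to the imposed deficit.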